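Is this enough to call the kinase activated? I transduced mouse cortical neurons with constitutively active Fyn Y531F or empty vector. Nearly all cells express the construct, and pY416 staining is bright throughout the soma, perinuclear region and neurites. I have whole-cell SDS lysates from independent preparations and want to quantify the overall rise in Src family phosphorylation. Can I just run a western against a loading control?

Yes. Whole lysates can mislead when activation is confined near the plasma membrane, as after Csk knockdown in these neurons, because unchanged internal kinase probably dilutes it. That situation calls for capturing kinase associated with biotinylated surface proteins. Your mutant escapes Csk inhibition wherever it sits, and your staining is cell-wide, so the lysate represents the response well. Blot unsaturated amounts for pY416, divide by the loading control, and compare each sample with its matched vector culture. Show total Fyn alongside, since extra kinase also contributes to the signal.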